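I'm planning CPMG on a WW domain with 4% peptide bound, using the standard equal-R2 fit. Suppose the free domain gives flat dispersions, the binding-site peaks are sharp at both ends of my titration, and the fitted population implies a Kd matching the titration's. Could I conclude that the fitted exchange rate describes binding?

Most people would worry about the domain's own motions, but flat curves without peptide would set that aside.

The other question is the imposed equality, since a false constraint pushes its error into whatever remains adjustable. In fat analysis, giving each crystal form one fixed decay shape reports crystals that aren't there, probably for this reason. For your fit to suffer, the bound state must relax much faster than the free one. Exchange among bound conformations can cause that, lowering the fitted population, pB, and inflating Kd even tenfold despite correct shifts.

Sharp peaks at saturation would show that this extra relaxation is absent, and your independently matching Kd values would agree. So yes, keep the standard fit and report koff = (1 − pB)kex.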